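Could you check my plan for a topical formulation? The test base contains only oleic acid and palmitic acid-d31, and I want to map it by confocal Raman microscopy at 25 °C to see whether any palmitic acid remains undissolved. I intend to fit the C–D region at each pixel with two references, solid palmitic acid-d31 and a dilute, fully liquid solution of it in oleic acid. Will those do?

Your sample is made of the very substances in your references, so they are the right ones. Free fatty acid standards cause trouble when they stand in for cellular lipid. They miss the ordered C–D band of droplets in fixed, palmitate-loaded HeLa cells, where the phospholipid pair DOPC/DPPC-d62 gives a better match. Your base involves no such substitution.

Record both references at 25 °C with the optics and settings you will use for mapping, and confirm between crossed polarizers that the liquid is free of crystals. The solid gives a narrow band near 2100 cm⁻¹, while dissolved chains give a clearly broader one at higher wavenumber.

Fit each pixel over 2000–2300 cm⁻¹ as a nonnegative sum of the two spectra plus a linear baseline. Expect both to contribute at crystal edges, and keep the laser power low enough to avoid melting small crystals. Go ahead with your two references, and use the map of the solid component to locate the undissolved acid.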